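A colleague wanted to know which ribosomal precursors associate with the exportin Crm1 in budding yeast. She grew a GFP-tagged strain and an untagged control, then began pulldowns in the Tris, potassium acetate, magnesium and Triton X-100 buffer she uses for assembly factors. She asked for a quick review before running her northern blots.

Change the buffer first. Yours suits assembly factors, but can leave Crm1 without any pre-rRNA, even nucleolar 35S. Bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with protease and RNase inhibitors. Expect 35S, 27S and 20S without adding Ran. Adopt the whole recipe, because the decisive ingredient is unknown. The evidence is limited, so try both buffers on one split extract.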